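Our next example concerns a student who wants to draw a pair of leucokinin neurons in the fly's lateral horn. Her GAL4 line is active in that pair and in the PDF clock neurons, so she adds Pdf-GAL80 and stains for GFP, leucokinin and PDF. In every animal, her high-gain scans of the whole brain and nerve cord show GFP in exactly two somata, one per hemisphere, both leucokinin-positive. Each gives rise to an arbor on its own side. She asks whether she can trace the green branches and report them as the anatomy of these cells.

She can. Recall when such a drawing goes wrong. Someone assumes that GAL80 has silenced every cell expressing the gene that supplied its promoter, an entire group stays labeled anyway, and that group's fibers end up in the target's portrait. For that to happen, the unwanted cells must contain the reporter. Here the PDF neurons are visible in their own channel, and the only green somata in any animal are the two she wants. She has observed the silencing with the same reporter and in the same specimens that she will trace.

So she proceeds in the ordinary way. First, she chooses undamaged brains whose stacks contain the full arbor, because a torn surface or a truncated scan can look like a branch ending.

Second, she starts at one soma and follows its primary neurite through consecutive optical sections, marking each branch point. She works in the stack itself, since a flattened projection can make fibers at different depths appear joined.

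Third, she follows every branch to its last visible point and records where that lies relative to recognizable brain structures. If a fine process fades gradually, she marks its endpoint as uncertain. A brighter reporter could help there, although she would look over the somata again after changing it.

Fourth, she repeats the tracing on the other side and in her other brains, which lets her distinguish the consistent branches from individual variation.

Finally, she presents a representative reconstruction with the genotype, a scale bar and an overview image showing the two labeled cells.

She has no need to reconstruct the PDF arbors and subtract them, or to obtain another driver just to decide who owns these fibers. Her target is labeled alone, and she can report the branches as its own.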